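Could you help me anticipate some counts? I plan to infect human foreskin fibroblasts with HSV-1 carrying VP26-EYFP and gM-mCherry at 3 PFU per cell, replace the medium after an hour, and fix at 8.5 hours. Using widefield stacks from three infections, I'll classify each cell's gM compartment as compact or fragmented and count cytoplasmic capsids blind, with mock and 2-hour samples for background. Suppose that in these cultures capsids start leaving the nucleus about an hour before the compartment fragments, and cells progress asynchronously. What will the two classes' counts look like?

Cells with a fragmented gM compartment should have clearly more cytoplasmic capsids, with nearly all of them above background. The compact class should have a low median and a skewed distribution, with many cells at background and a tail carrying real, usually modest, numbers of capsids. Expect that tail to overlap the low end of the fragmented class.

This follows from the order of events. Because the cells are asynchronous, fixation catches some before nuclear exit, some in the hour between exit and fragmentation, and some after both. The first two groups are scored as compact. Every fragmented cell has had roughly an hour or more to export capsids, and the most advanced have had considerably longer, so their counts will be higher and widely spread. The size of the compact tail depends on how many cells are within that one-hour window at 8.5 hours.

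You might wonder about the two fluorescent tags, since fusions can slow assembly. A delay would shift how many cells have reached each stage, but both classes carry the same virus, and the one-hour lead you specify already applies to these cultures. The predicted pattern therefore holds.

Use the mock samples to gauge false spots and the 2-hour samples to gauge incoming capsids, then plot per-cell counts for each infection separately. Compact cells above that background are the sign that exit begins before fragmentation.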